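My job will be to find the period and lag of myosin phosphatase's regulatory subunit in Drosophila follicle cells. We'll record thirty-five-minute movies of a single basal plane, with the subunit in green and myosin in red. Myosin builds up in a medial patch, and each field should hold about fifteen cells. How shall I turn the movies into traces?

The action occupies only part of each cell, so any outline I draw may enclose areas doing different things. When material just passes between two pools and I count both, the sum stays still however much moves. It's the trouble with an antibody that recognizes a protein bearing either one phosphate or two: a drug can convert one form to the other without changing the blot.

My two pools are the patch and the rest of the basal surface, and a cell outline would be the undiscriminating antibody. This phosphatase is known to move between those pools during a pulse, with nearly no change overall. I'd get a flat line and call an oscillating protein constant.

So I need the patch by itself, with the whole-cell mean beside it. I'll register cells on their centroids, time-average the red channel, and fit a square inside the brightest medial patch's half-maximum contour, away from junctions. It stays fixed, because chasing bright pixels can manufacture correlations. No best size is established, so I'll try several in a few cells and adopt the smallest that gives a stable lag. After correcting bleaching and normalizing, I'll get the period from the local autocorrelation and the lag from cross-correlation with local myosin.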